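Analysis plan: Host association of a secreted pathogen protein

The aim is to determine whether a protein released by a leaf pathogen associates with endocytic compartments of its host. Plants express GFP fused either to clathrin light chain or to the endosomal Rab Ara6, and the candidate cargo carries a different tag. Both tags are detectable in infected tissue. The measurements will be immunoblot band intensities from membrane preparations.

A conventional design discards the 30,000 × g pellet and seeks coated vesicles at 100,000 × g, which risks losing most of the recoverable cargo. In plants, clathrin is shed slowly and remains on early endosomes, and this probably explains why effectors co-purify mainly from the slower pellet. We therefore designate that pellet as the primary fraction.

**Preparation.** Densely inoculated leaves will be harvested after three to four days, because cargo-bearing vesicles are scarce. Tissue for each bait will be homogenized separately in detergent-free buffer and freed of debris. We will sediment membranes at 30,000 × g and recentrifuge the supernatant at 100,000 × g. Both pellets will be taken up in the same buffer and incubated individually with anti-GFP beads, with the primary fraction taking precedence if supplies are limited.

**Comparison.** Eluates will be matched by starting tissue mass. The fraction for subsequent work will be selected on two measures, the total cargo signal and the cargo signal divided by the captured bait signal. Crude pellet signals will play no part, since bait and cargo can share a pellet while occupying different vesicles. Endosomal markers are also insufficient, as either capture recovers them.

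**Acceptance criteria.**

1. A comparably tagged secreted protein that does not enter host cells must be absent from eluates.
2. Capture must remove the Golgi, chloroplast and endoplasmic reticulum markers that persist through pelleting.
3. Cargo made in the host cytoplasm without a signal peptide must co-precipitate with a known partner and with neither bait, arguing against direct binding.
4. Fluorescent puncta must stain with FM4-64 and disperse in Triton X-100 with no loss of bait protein.

**Limits.** The expected preference has qualitative support from a single host and pathogen pair, which is why both fractions are tested. Conclusions will be restricted to association unless protease protection shows that the cargo is enclosed.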